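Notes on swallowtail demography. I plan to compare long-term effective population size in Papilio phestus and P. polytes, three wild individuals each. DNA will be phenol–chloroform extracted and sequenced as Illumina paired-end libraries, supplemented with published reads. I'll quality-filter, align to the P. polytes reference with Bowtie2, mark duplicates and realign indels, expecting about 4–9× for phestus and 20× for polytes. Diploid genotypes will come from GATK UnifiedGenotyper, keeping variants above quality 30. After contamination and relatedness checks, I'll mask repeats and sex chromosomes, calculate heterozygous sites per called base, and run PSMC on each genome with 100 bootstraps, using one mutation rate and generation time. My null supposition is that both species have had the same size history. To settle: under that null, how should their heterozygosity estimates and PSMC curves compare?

Imagine we finish with clean contamination checks, unrelated individuals and tight bootstraps, and wrongly announce that phestus had the smaller population. Working backwards, we find that the bootstraps only resample the genotypes we supplied, and the quality filter only judges variants that were called. Neither sees a true heterozygote recorded as a homozygote.

How often would that happen? With four reads, we sample only one allele 12.5% of the time, and see the alternative allele at most once about 31% of the time. One supporting read will rarely pass quality 30. That second figure is 11% at six reads, 2% at nine and negligible at twenty. Allowing for uneven depth, we might lose roughly a third or more of heterozygotes at 4× and 5–10% at 9×. Dividing by called bases does not fix this, because many missed sites remain in the denominator as reference calls. The loss is as large as an interesting biological difference.

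One step further back, phestus reads are aligned to another species. Divergent haplotypes and variable regions map less well, probably lowering diversity further, although mismapped paralogues can add false heterozygotes. Both the depth and mapping problems track species, so all three individuals could agree and still mislead us.

Under the null, then, we should expect phestus to show lower heterozygosity, most strongly in the shallowest samples. Its PSMC curves should shift towards smaller sizes and more recent times, since both axes scale with inferred diversity, and may change shape as well. To compare histories, we should sequence phestus to about 20× and apply matching depth filters over shared callable regions, ideally checking against a phestus assembly. Meanwhile, we can downsample polytes to each phestus depth and rerun everything to measure the artefact, and estimate heterozygosity from genotype likelihoods. Only a difference surviving those checks would count against the null.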